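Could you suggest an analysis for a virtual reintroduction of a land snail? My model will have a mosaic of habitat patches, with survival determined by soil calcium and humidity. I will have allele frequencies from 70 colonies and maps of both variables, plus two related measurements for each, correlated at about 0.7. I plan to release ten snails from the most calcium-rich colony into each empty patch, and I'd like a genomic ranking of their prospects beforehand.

A quick ranking from one model containing all six variables is liable to put the wrong patches on top. In patchy simulations, estimating drivers and their proxies together can forfeit roughly a third of the variation in establishment that geometric genomic offset would otherwise explain. Even plain environmental distance can do better. Why the estimation suffers remains an open question.

Here is what I would do:

1. Retain all L SNPs whose minor allele frequency exceeds 1%. Screening for outliers brings no reliable gain.
2. Pick the number of latent factors from a PCA of the genetic data.
3. Run six latent factor mixed models, each with just one environmental variable. This is the step that matters most.
4. Place the six coefficient vectors side by side as B.
5. Score each patch as dᵀBᵀBd/L, where d is its environmental difference from the source on the scale used for fitting.

The benefit has support in simulations, so don't assume it carries over to wild snails. For your virtual release, adopt these scores and put the lowest first.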